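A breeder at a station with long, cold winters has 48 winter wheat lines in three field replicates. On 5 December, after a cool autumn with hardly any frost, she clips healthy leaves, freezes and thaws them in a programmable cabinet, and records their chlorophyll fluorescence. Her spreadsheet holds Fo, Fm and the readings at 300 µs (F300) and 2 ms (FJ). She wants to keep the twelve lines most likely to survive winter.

**1. Why not simply rank these freshly hardened leaves by Fv/Fm?**

Leaves collected this early predict survival weakly at best, and Fv/Fm is an inconsistent indicator. Photosynthetic membranes may need natural freezing before they reflect whole-plant hardiness, although that explanation is unproven.

**2. What should she do instead?**

Above all, she should collect undamaged leaves again in February, after weeks of frost and before spring growth. She repeats the freezing test and calculates φPo = 1 − Fo/Fm, VJ = (FJ − Fo)/(Fm − Fo) and Mo = 4(F300 − Fo)/(Fm − Fo). Hardier lines score higher on these indicators:

- Trapping is φPo × Fo.
- Electron transport is φPo × (1 − VJ) × Fo.
- The two reaction-center densities are φPo × (VJ/Mo) multiplied by Fo and by Fm, respectively.

**3. How can she judge a run before spring?**

Across line means, all four should correlate negatively with dissipation, Fo minus trapping. Positive or mixed signs call for later sampling. This check was derived retrospectively, so her twelve selections still need whole-plant regrowth tests.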